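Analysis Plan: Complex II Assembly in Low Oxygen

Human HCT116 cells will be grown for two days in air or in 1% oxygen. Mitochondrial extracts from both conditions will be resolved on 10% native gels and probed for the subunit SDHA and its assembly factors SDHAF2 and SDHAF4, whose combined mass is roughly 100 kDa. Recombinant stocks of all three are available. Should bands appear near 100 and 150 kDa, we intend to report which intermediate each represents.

Summed masses will not determine the labels. On this gel type, purified human SDHA–SDHAF4 and SDHA–SDHAF2–SDHAF4 travel near 150 kDa, whereas free SDHA, SDHA–SDHAF2 and one SDHAF4 oligomer travel near 100 kDa. Some laboratories obtain other positions, so we will measure our own.

Each gel will be run cold with extracts, individual proteins, serially diluted SDHAF4 and complexes of verified composition. Whole lanes will be probed for all three proteins, and bands will be provisionally matched to the standards. If free SDHAF4 overlaps a band, we will examine SDHA knockout cells with comparable SDHAF4 levels. Loss of its signal there will support binding, and persistence will count against it. Co-immunoprecipitation will be performed at both oxygen levels.

A reviewer may ask, "How much can you trust a match, and what if nothing lines up?"

A match supports an identity but cannot prove it, since cells can add other partners. For unmatched bands, we will list the proteins detected without claiming binding. We will name an intermediate only when migration and co-immunoprecipitation agree.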